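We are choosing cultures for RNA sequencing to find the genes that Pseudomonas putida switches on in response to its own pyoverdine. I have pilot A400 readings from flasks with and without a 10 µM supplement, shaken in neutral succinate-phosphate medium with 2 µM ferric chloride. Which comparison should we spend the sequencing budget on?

The iron salt sets the baseline of such readings. Ferric chloride leaves your controls already induced, so supplementation can make inducible genes appear repressed. Fresh 2 µM ferrous sulfate can keep synthesis off for two shaken days without a chelator. Regrow both groups with it, adding the pyoverdine before the iron, and sequence that pair. First calculate net micromolar production as A400/0.019 minus the supplement (1 cm path). Because evidence beyond one strain is lacking, check that controls grow with almost no production, and adjust iron to the lowest repressing level if needed.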